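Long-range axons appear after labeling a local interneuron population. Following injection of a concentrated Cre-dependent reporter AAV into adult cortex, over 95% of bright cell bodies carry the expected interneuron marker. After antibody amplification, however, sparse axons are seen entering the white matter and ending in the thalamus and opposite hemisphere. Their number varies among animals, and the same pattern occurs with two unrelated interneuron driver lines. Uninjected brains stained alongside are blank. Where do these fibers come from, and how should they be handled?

The fibers most likely come from pyramidal neurons expressing a little reporter independently of Cre. Concentrated preparations contain some genomes that recombined during production, and inverted cassettes can also leak. Antibody amplification reveals these weakly expressing cells, which a count of bright somata misses. Thalamic and callosal targets are typical of pyramidal cells, and blank uninjected brains exclude staining background but not viral leak.

The possibilities, in order, are:

1. The vector expresses without Cre. This best explains the same pattern in unrelated lines. Inject Cre-negative littermates with the same lot and dose, then stain and image identically. If the fibers persist, leak is confirmed.

2. Some projection neurons express Cre. This occurs, for example, in layer 5 of PV-Cre mice, but is less likely to look the same in two lines. The fibers would disappear in Cre-negative animals. A Cre-dependent vector with a Dlx enhancer, or an intersectional Cre/Flp strategy, restricts expression further.

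3. Some fibers are true long-range GABAergic projections. These exist, including across the callosum, but are a poor explanation for the thalamic labeling. They should require Cre and have boutons positive for VGAT rather than VGLUT1.

Existing sections offer a quick first check. Overexpose the amplified injection site and look for faint, marker-negative pyramidal somata, costaining for SATB2 if needed. Neither this nor a Cre-negative control identifies a particular axon, so also costain each distant field for VGAT and VGLUT1. In confocal stacks, require the marker to lie within the labeled boutons through successive planes, because neighboring terminals overlap by chance. Fibers with neither marker may simply stain weakly, so list them as unconfirmed.

If leak is confirmed, test threefold, tenfold and thirtyfold dilutions, and choose a dose that fills interneurons while leaving amplified Cre-negative tissue essentially blank. This is often around 10¹² vg/ml, but each lot needs testing. If dilution costs too much labeling, change to a low-leak design with the start codon outside the inverted cassette. Native fluorescence may also suffice for local anatomy.

The current brains remain useful for describing bright local arbors. Report the distant fibers, but do not attribute them to interneurons unless they require Cre, their boutons contain VGAT, and retrograde tracing finds marker-positive parent cells. Avoid subtracting an average control value, since the leak varies among animals.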